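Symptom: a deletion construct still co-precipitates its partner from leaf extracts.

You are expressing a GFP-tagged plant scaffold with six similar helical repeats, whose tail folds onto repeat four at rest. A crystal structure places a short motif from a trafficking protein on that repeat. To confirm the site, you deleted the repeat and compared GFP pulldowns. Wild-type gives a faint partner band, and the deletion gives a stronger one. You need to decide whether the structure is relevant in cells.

Rejecting the structure would wrongly treat wild-type as fully available for binding. Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. Removing repeat four eliminates one site but also removes the tail's anchor, which may uncover enough other sites to outweigh the loss.

1. Repeat the comparison at least three times, normalising to captured scaffold. Include GFP alone, and avoid fold changes if wild-type is near that background.
2. Replace the motif's most buried hydrophobic residues with alanine. This should abolish the gained binding.
3. Model the motif against each repeat with AlphaFold Multimer. Provided a known binder and non-binder separate, favour repeats with low interchain predicted aligned error and five agreeing models.
4. Pull down the partner with repeat four, each candidate and a predicted non-binder as short fragments.

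If other repeats bind too, report additional sites alongside the crystallographic one. Opening remains a hypothesis until you test an independent activating mutation with and without the deletion.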